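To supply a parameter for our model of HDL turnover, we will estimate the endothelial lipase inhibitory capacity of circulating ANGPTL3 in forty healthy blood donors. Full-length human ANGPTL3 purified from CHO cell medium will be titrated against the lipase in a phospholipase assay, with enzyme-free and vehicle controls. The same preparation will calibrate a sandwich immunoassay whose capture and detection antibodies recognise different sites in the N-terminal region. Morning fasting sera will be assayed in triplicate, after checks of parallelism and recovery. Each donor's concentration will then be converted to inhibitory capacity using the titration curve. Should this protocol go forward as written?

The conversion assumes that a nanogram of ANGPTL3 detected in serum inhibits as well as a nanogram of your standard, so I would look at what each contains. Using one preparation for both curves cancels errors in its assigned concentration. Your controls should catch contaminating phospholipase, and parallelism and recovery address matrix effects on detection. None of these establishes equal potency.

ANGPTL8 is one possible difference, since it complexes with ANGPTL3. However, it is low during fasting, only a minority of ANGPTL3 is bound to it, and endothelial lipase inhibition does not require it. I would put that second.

What else could differ? Cleavage leaves the N-terminal region active, but that region also assembles into trimers, and your two antibodies would detect it assembled or not. An assay for intact protein would be equally blind to this.

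Reasoning cannot tell me the proportions, so here I rely on the limited experimental evidence available for this protein. Inhibition requires trimers, which are mostly what cultured cells secrete, whereas the main form in serum appears to be full-length monomer. Its inactivity is inferred from mutants that cannot trimerise. Reading total concentrations off your CHO curve would therefore overstate capacity, probably counting more than twice the active protein.

The protocol should not go forward as written. Use one N-terminal monoclonal for both capture and detection, so that only oligomers give signal, and calibrate with protein of verified trimer content. Check size-fractionated serum for a single early peak that rises with a wild-type spike but barely with a monomeric mutant. Give the model trimer concentrations, treating any conversion to inhibition in vivo as provisional.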